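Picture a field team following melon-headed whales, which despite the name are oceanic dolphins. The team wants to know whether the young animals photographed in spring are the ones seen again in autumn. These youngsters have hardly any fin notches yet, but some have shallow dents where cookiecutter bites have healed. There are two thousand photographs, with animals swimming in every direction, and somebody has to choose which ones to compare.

You might reach for the tidy side portraits. But think about how you find a dent in a car door: you move until the light picks it out. A healed bite can likewise emerge at a slant, probably through shading. The side-on convention was designed for fin silhouettes, and here it can throw away the evidence linking spring to autumn.

So keep whatever shows readable detail, at any heading or distance, even without a fin. From each animal's surfacing, take the best view of each region at each angle, on both sides if you can.

Now give focus one, four, or nine points, and contrast one, three, or nine. Low is good, and that sum is your entire scar grade. Angle and fin visibility count only toward a second grade, for fins. Accept a plain-finned match when two examiners agree on multiple marks, including a conspicuous one.

This idea rests on qualitative observation in a baleen whale, so test it. Match a batch with the slanted views and without them, and count what they add.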